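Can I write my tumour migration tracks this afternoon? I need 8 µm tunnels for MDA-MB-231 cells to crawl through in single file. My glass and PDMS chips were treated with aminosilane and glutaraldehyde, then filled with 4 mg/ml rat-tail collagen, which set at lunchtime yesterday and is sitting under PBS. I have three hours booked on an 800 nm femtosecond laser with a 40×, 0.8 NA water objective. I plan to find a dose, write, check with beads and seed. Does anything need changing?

Go ahead this afternoon as planned. The usual reason to postpone is collagen that has only just set. The laser opens each tunnel with a bubble, and fresh gel closes up again as that bubble collapses. Yours set yesterday at lunchtime and has stayed wet, so it has already had the roughly 24 hours that suits this preparation. Your surface treatment also takes care of anchoring the gel.

1. Find your dose in a spare region of one of these chips. Begin at 1.2–1.4 W and vary the scan speed, remembering that with fixed optics the dose is proportional to power divided by speed. Look for the change from thin tracks, about a micrometre wide or less, to bubble-formed lumens of about 8–10 µm. A rough guide to that threshold is 2 × 10⁵ J/cm², but you need the value for your own instrument.

2. Repeat the calibration at every depth you intend to use. Horizontal channels get narrower as you go from 50 to 200 µm into the gel, so each layer needs its own setting.

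3. Write the tracks, aiming first for 8 µm. Cells have trouble entering narrower ones, while 12 µm channels connect more reliably but let several cells in together.

4. Let all the gas disappear. This can take anywhere from tens of seconds to two hours, so write early in your booking if you need the same microscope for imaging. A picture taken with gas still inside does not tell you the final width.

5. Measure cross-sections by confocal reflectance, then perfuse fluorescent beads of about 0.5 µm to confirm that each track is open from end to end.

6. Seed only after the bead test, because cells obstruct the flow. If they fail to enter or travel side by side, adjust the width in the next chip.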